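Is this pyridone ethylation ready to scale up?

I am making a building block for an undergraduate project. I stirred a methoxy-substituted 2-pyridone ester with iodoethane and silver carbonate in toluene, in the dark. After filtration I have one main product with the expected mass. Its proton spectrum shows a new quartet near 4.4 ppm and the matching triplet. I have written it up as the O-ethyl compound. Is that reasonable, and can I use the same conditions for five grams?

Yes, your assignment is reasonable, and you can keep the conditions.

A single clean product from silver carbonate deserves suspicion when the electrophile is chloromethyl ethyl ether. With methoxy pyridones, that reagent can end up entirely on nitrogen, and DIPEA in DMF is the better starting point. You used iodoethane, though. It is an ordinary alkyl halide, so the usual preference of silver salts for oxygen in non-polar solvents applies. Your quartet near 4.4 ppm also fits an ethoxypyridine.

Record the carbon spectrum as part of your normal characterisation. Expect the new methylene at around 62 ppm, whereas an N-ethyl methylene would lie roughly 15–25 ppm further upfield.

For the five-gram batch, keep the same equivalents, concentration and temperature, and protect the flask from light. Stir hard enough to keep the silver salts suspended, and follow conversion by TLC. Then filter through Celite, wash the cake well, concentrate, and run a short column if needed. Handle the iodoethane in a hood and collect the silver waste separately.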